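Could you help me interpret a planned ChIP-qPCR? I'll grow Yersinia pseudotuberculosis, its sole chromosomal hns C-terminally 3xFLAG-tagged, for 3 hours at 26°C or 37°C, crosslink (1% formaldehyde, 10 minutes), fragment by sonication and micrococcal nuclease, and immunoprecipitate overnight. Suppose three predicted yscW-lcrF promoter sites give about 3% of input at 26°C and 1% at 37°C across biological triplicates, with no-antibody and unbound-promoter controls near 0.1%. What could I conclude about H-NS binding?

Start with the size of the signals. Against a background of 0.1%, the promoter is enriched about 30-fold at 26°C and 10-fold at 37°C. The no-antibody control shows that this DNA isn't simply sticking to the beads, and the unbound promoter shows that the antibody isn't recovering chromatin indiscriminately. You therefore have binding at both temperatures.

Since you are measuring tagged H-NS, could the FLAG tag be distorting its behaviour? The DNA-binding domain is at the C terminus, so some effect is conceivable. However, this is the cell's only copy, and Yersinia tolerates loss of H-NS function very poorly, so a seriously defective protein should be evident as a sick strain. Your tagged protein also clearly distinguishes its predicted target from an unbound promoter. A mild defect would be shared by both cultures, and to create the difference, the tag would have to impair binding selectively at 37°C. Nothing here suggests that, and weaker binding on warming fits the known temperature sensitivity of native H-NS complexes. I would take the result at face value.

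The three sites are best read together, because H-NS spreads along AT-rich DNA and neighbouring amplicons can report on the same fragments. The percentages measure relative occupancy averaged over the culture, and linking them to expression would take transcript measurements.

You could conclude that H-NS associates specifically with the yscW-lcrF promoter region in vivo, and that its occupancy is roughly threefold lower at 37°C than at 26°C, while remaining well above background. That supports a model in which warming to host temperature partly relieves H-NS repression of this operon.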